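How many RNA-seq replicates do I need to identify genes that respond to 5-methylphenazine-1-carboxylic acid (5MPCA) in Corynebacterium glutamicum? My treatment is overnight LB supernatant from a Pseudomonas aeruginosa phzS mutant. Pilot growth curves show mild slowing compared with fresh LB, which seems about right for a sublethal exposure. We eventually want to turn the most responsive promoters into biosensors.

Three or four independent cultures per condition is a reasonable start, but settle the treatment first. A phzS mutant's supernatant may carry hardly any 5MPCA, and your promoters could end up sensing exhausted LB or other Pseudomonas products. Labs have had mixed outcomes, so check yours by positive-mode LC-MS for m/z 239.0815, within 10 ppm.

The better starting source is E. coli K-12 constitutively expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998, on a low- to medium-copy plasmid. Shake it overnight in LB at 30 °C. Yield drops without selection, so retain the antibiotic if your target tolerates it. Spin, filter and verify the product, then add dithiothreitol to 5 mM right before exposure to make it more active.

Repeat your pilot with aerated twofold dilutions, starting undiluted, and titrate dithiothreitol separately. For sequencing, include empty-vector, PCA-only (the unmethylated precursor) and intact-pathway filtrates with identical dilution, antibiotic and reductant. Your hits will reflect 5MPCA together with its red derivatives, so describe the biosensors accordingly.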